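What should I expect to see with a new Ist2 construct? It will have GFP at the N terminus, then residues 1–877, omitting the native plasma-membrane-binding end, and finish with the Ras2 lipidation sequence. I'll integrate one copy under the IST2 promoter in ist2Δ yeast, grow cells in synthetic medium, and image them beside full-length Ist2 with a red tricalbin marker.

Cell-to-cell swings in plasmid number won't arise with an integrated copy. Your design does resemble those in which cutting away one function takes a second with it, because both relied on the same piece. Ist2 that simply stops at 877 can mislocalize and seem to aggregate, probably because its long disordered tail is left loose.

That explanation needs a free end, and yours will be attached. The Ras2 sequence is prenylated and targets the plasma membrane, and a prenylation anchor is what rescues this truncation.

Go ahead, and expect peripheral patches overlapping the tricalbin, much like full-length Ist2. Don't expect a prominent nuclear ring, since the protein remains a tether and should keep its partner Osh6 at contacts. Results with Ist2 truncations are mixed across labs, and the side-by-side imaging you have planned is the appropriate check.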